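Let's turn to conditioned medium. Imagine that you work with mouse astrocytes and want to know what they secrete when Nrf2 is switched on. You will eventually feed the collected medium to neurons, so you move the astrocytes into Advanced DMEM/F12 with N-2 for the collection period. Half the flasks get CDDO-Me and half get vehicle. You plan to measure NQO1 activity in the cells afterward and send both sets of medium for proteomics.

Now, is Nrf2 actually low in your control flasks? In human astrocytes, this medium can turn it up with no neurons, cAMP or GDNF around. In co-culture, drugs acting through Keap1 can then add nothing at all. If your cells behave similarly, you will pay to compare two activated samples, and extra flasks won't rescue you.

We don't know that mouse cells do this. The evidence is slim and concerns human NQO1 activity, so check. Put your astrocytes into maintenance medium, your collection medium and Neurobasal with B-27, at the density and for the duration you intend to use. Give each vehicle or 10 nM CDDO-Me, allowing about 30 hours, and keep the enzyme assay in its linear range.

Look at the vehicles first. Divide each by the maintenance vehicle. Then divide treated by vehicle within each medium. If the first ratio is high and the second is about one, suspect a ceiling, and see whether Nrf2 siRNA lowers that baseline against a non-targeting control. Your first remedy is another base. If Neurobasal/B-27 keeps the baseline low, preserves induction and suits your neurons, collect in that.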